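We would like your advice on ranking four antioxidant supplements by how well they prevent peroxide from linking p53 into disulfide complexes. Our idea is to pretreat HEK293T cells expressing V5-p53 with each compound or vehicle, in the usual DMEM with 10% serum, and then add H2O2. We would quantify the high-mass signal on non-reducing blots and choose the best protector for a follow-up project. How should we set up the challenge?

Most people would begin by titrating H2O2 upwards in their usual medium until the vehicle lane showed strong bands. If yours is the standard 4.5 g/L glucose DMEM, that will get you nowhere. Overexpressed p53 in these cells gives no clear complexes there, even with more peroxide, longer exposure or treatment in PBS. Vehicle and supplement lanes would look equally clean, leaving nothing to rank. Culture the cells in low glucose instead, where a bolus gives about as much complex as diamide.

1. Transfer the cells to DMEM with 1 g/L glucose ahead of the challenge. How long they need is still an open question, so try overnight and several days in your first run, then hold the better schedule constant.

2. Prepare a pair of dishes for vehicle and for each supplement, one to receive H2O2 and one to go without. Add a diamide dish as a positive control. Keep all of them in the same low-glucose medium, including during pretreatment.

3. Challenge for about 15 minutes. The diamide complexes are at their strongest then and largely disappear within an hour.

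4. Block thiols using 100 mM N-ethylmaleimide in PBS at 37 °C for five minutes. Lyse in the presence of 100 mM iodoacetamide and immunoprecipitate through the V5 tag.

5. Blot each sample with and without reductant. Measure the high-mass signal that reduction removes, and divide it by the total p53 in the reduced lane.

6. For each pair, subtract the value without peroxide from the value with it, since bands already present were not caused by your challenge. Percentage protection is then 100 × (1 − induced signal with supplement ÷ induced signal with vehicle).

Repeat on independent cultures and report the ranking as measured at 1 g/L glucose. Choose for follow-up the supplement that most consistently lowers the induced signal while leaving p53 recovery intact.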